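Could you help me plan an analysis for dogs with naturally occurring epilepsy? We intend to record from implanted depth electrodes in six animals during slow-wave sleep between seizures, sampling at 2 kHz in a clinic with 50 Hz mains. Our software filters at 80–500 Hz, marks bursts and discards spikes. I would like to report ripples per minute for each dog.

The usual approach is to count everything the software accepts as a ripple or fast ripple, but passing a filter doesn't show where an event peaks. In human macroelectrode recordings from interictal slow-wave sleep, about a fifth of accepted events peak below 80 Hz, even with steep filtering and spike rejection. The share in dogs may differ, so start with the human procedure and check about 50 events per animal.

1. Cut one second of unfiltered signal around each event and compute its Stockwell transform. Take the power spectrum at the moment when the filtered trace's Hilbert envelope is largest.

2. Locate the peak between 60 and 500 Hz. This matters most, because a search beginning at 80 Hz can never return a slower answer. The floor avoids your mains hum, though a peak sitting right on it may really lie lower.

3. Locate the trough between 40 Hz and the peak, then the nearest local maximum below the trough. Throughout the envelope's half-maximum width, require trough power under 0.8 times peak power and peak power over 0.5 times that lower maximum. This removes spikes without a trough, but slower oscillations still pass.

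4. Look above 500 Hz too, and discard events that peak there, since sharp artifacts can have a trough.

5. Inspect events peaking below 80 Hz. Confirm a slower oscillation when the raw trace has several regular cycles longer than 12.5 ms, the low peak survives correction against a nearby baseline, and there is no distinct peak above 80 Hz. You need this step because a real ripple could be riding on stronger, slower activity.

If almost none of a dog's sampled events peak below 80 Hz, keep your usual labels for that dog. Otherwise, measure all its events and begin by reporting the confirmed slower ones as gamma, apart from its ripple rate.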